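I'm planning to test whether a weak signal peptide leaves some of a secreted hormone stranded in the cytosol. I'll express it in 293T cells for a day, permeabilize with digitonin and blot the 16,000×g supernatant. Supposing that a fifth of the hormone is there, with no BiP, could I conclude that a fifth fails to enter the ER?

No, because you would be inferring location from what is recovered together, which credits a compartment with its neighbours' contents. Culturing ground-up lymph nodes likewise overstates bacterial entry, since bacteria lodged in the outer capsule grow too.

Your extra compartment is transport vesicles, which stay suspended at that speed. Correctly imported hormone on its way to the Golgi would be scored as an import failure, while BiP stays behind in the ER.

Your fifth is only a ceiling on the free hormone extracted. Spin the supernatant at 100,000×g for 30 minutes and check that the vesicle marker ERGIC-53 has left it. Then add trypsin without detergent, and count as free only hormone that both stays soluble and is digested.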